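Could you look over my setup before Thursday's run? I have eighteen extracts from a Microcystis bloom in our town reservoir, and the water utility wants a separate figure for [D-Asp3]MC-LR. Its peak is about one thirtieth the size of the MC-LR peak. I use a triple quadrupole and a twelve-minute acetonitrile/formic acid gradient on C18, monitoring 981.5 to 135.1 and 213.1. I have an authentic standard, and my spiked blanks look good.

Change the transitions first. Use 981.5 → 539.3 for quantitation and 375.2 for confirmation, and recalibrate on these weaker ions. Abundant MC-LR may bring along isomers missing a methyl from the Adda backbone. They can hide under your peak and supply both current fragments, raising the answer without upsetting retention or ratio. Spiked blanks cannot expose them.

Add 553.3 and 361.2 to watch for these isomers, and check that [Dha7]MC-LR, another source of 539.3, is resolved. In real extracts, concentrations from 539.3 and 375.2 should agree, while a higher 135.1 result suggests interference.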